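Why would a sound reagent do nothing? Cultured locust neurons take up several common calcium dyes, then expel them or shut them in internal compartments. The dye can no longer report calcium in the cytosol, so healthy neurons may seem sick or unresponsive.

Similarly, the RNA-cutting protein Cas13 needs a guide RNA beside it. Guides made from the customary U6 promoter remain mostly nuclear, so good sequences can fail against cytoplasmic targets until expressed in an exportable form. Both reagents are supplied but misplaced.

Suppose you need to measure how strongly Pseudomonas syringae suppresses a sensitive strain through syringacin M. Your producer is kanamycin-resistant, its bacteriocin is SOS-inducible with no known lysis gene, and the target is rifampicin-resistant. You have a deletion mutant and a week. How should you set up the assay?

Here too, supply doesn't guarantee access. Like the guide, the bacteriocin must leave its birthplace, or you will underestimate it. Changing expression is not the answer here, though: induction can leave competitors untouched, probably because the protein stays inside. Release it by drying, then allow regrowth.

1. Mix target 1:1 with producer or mutant, all at OD600 0.01.
2. Spot 5 µL on paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Grow for 16 hours at 28°C.
3. Dry the discs for 4 hours at about 33% humidity, keeping undried controls.
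4. Transfer unrinsed to fresh overlay plates.
5. At 48 hours after spotting, compare target counts between the mutant and producer mixtures.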